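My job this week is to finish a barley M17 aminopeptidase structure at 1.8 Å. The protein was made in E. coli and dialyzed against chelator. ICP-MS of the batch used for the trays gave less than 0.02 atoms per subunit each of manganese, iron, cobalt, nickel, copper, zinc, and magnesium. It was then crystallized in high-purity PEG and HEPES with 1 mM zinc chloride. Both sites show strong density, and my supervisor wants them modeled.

Most people would put zinc in both peaks and refine, and I can't see a reason to do otherwise. That choice goes wrong when a recombinant enzyme carries host metal, such as manganese, through chelation and never exchanges it. Refinement hides the substitution well enough that fluorescence and data across the zinc edge are then needed.

Here, though, the very batch that went into the trays was measured and was essentially empty. Less than 0.02 manganese per subunit cannot account for two strong peaks. Whatever fills those sites arrived afterward, and zinc is what we supplied.

I'll therefore build two zinc ions per subunit using the data I already have, with zinc scattering factors and Zn–O targets of 2.0–2.1 Å. After refinement, I'll compare their B-factors with those of the coordinating atoms and inspect the difference map. If one site looks weaker, I'll refine its occupancy separately, since reloading may have been incomplete. The ICP-MS result will go in the methods section, and then I can prepare the deposition.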